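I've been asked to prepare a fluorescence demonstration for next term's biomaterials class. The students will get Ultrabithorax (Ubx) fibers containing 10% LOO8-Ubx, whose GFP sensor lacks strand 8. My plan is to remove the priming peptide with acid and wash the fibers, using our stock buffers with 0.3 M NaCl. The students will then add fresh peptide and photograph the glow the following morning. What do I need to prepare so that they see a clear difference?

The 0.3 M NaCl catches my eye. LOO8-Ubx fibers stripped and washed at 0.3–0.5 M regain no significant fluorescence, probably because the emptied sensor clings to Ubx. I need 1.0–1.25 M in both the 10-minute pH 2.0 strip and the three 10-minute pH 8.0 phosphate washes. I mustn't overshoot, since background at 1.5 M is indistinguishable from signal. Students can then add 120 µM peptide in phosphate with 0.5 M NaCl overnight at 25°C. I'll make the strip and washes at 1.25 M and give each pair a no-peptide fiber for comparison.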